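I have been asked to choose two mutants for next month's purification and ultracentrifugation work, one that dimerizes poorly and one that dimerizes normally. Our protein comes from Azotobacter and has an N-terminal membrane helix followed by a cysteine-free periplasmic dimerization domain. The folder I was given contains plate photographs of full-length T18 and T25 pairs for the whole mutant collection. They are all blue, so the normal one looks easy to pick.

On reflection, I cannot pick either yet. Anchored fusions can stay blue despite weakened pairing, so my normal control might be defective. I will remove the tail and helix, tag the complete periplasmic domain at its N-terminus, and omit any signal peptide so that it stays cytoplasmic. Both fusions will carry each mutation. If wild type clearly beats empty vectors, I will choose one pale and one blue mutant with normal immunoblots. This approach has little validation across proteins, so I will check both by full-length crosslinking before we purify anything.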